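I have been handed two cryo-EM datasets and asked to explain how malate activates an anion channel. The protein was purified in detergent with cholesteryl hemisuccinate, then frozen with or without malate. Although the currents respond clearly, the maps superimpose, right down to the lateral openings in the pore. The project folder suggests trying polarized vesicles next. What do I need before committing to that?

I need a sample without cholesteryl hemisuccinate (CHS). Its sterol can lodge in those openings while its succinate takes malate's arginines, apparently trapping lipid-plugged states. My maps could agree because they share a competitor.

I'll repurify, omitting CHS from solubilization onward, and freeze with and without malate. Then I'll classify on pore and lipid density without symmetry, looking for unplugged particles even where backbones match. The evidence comes from one channel, so this is a test. If nothing changes, vesicles follow. Meanwhile, I can only report no detected change in CHS.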